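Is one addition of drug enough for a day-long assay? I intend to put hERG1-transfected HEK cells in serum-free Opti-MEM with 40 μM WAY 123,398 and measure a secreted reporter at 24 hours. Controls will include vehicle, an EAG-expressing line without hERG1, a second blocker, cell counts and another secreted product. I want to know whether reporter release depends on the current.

Yes, one addition is enough. Trouble arises when people carry the 1 μM saline dose into warm Opti-MEM, where much of its block disappears within 15 minutes and a negative result can mislead. You are using 40 μM, which still blocks hERG1 strongly after 24 hours with cells, and your medium and cell type are the ones for which that is known. Your controls already address the poorer selectivity of a high dose. There is no need to increase or replenish the drug, so run the assay as written.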